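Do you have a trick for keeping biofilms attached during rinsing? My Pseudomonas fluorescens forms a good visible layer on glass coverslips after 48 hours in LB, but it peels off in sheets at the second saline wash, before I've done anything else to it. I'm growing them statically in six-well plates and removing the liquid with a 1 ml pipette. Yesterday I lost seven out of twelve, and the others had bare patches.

Keep the coverslip submerged throughout, because draining drags an air-liquid interface across the film and peels it off. Leave about 1 ml in the well, run 2 ml of saline slowly down the wall, remove 2 ml from the opposite side, and repeat three or four times.

If it still lifts, try these in order:

- Harvest at 24 hours, since thick, older films detach more readily.
- Grow in diluted LB or minimal medium, which often gives a thinner, firmer layer.
- Use poly-L-lysine-coated glass or plastic coverslips, avoiding the coating for viability work.

Check for a floating pellicle too, as it can settle during draining and masquerade as attached biofilm. If you only need structure, fix in 4% formaldehyde for 20 minutes before washing.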